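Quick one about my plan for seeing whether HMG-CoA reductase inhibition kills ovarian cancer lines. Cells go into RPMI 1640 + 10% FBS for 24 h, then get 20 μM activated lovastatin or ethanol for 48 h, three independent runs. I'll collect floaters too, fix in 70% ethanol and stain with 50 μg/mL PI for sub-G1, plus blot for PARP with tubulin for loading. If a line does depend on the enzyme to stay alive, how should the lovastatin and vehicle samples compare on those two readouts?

Inhibiting HMG-CoA reductase lowers mevalonate and its products. Serum lipoproteins can supply cholesterol, but they do not adequately replace the isoprenoids needed to prenylate Rho, Rac and related proteins. A dependent line should therefore remain vulnerable in 10% FBS, and 48 hours is usually enough for the prenylated pool to decline and apoptosis to begin.

One concern is that 20 μM lovastatin, far above the concentration needed to inhibit the isolated enzyme, could kill through another target. To mislead, that toxicity would have to account for much of the death. This is unlikely here, because the best-known alternative activity, proteasome inhibition, is associated with the lactone, whereas activation yields the open acid. Killing by the acid in this range is generally prevented by mevalonate. Off-target toxicity also would not reverse the prediction for a line that truly depends on the enzyme, although a rescue arm with roughly 200 μM mevalonate would secure the attribution in an uncharacterised line.

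Loss of dying cells could shrink the difference, but collecting floaters addresses this, provided they enter the blot lysate as well as the flow sample. Ethanol fixation lets fragmented DNA leach out during washing, and PI staining with RNase then reveals those cells below G1.

A dependent line should show a clearly larger sub-G1 fraction with lovastatin, roughly tens of percent against a few percent with vehicle, depending on the line. Its blot should show more of the 89 kDa cleaved PARP fragment and less of the 116 kDa full-length protein, while vehicle samples show mainly intact PARP and tubulin remains comparable. A line that merely arrests would accumulate in G1 with little change in either death readout.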